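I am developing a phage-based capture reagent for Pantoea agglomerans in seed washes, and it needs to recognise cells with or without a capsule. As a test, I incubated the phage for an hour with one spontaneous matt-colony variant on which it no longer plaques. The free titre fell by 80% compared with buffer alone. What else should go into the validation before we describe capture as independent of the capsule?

Your claim depends on whether that variant really lacks capsular material. In Klebsiella, rough, plaque-resistant cells can retain large polysaccharide, even with wcaJ deleted, and bind most phage by an hour. Outwardly identical mutants may bind very little. Your reagent could therefore pass this test and still miss bare cells.

Build a panel containing the parent, your variant and two defined mutants in different capsule genes. Purify polysaccharide from the same number of cells of each, and compare chain sizes by 12% SDS-PAGE with alcian blue. Then equalise cell densities and count unbound phage after 10 and 60 minutes, ending earlier for any host that would release progeny. Divide each count by its simultaneous buffer control, subtract that ratio from one, and multiply by 100.

Withhold the claim if capture accumulates only on cells with large polymer. It gains support if cells with no detectable polymer also bind.

Experience varies among laboratories, and Pantoea may behave differently. Check directly by digesting any remaining polymer with a specific depolymerase and measuring capture again.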